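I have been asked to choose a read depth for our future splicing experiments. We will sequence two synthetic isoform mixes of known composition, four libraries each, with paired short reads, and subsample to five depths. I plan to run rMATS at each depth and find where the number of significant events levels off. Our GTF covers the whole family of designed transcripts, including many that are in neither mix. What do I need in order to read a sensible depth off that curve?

I need a curve of real events, and the raw count will not give me one. rMATS builds candidates from the GTF, including transcripts we never put in the tubes. With spike-ins, such a surplus can lengthen the significant list by about three quarters and leave roughly one call in five false. Even P < 0.001 lets false calls through, so I could end up buying depth to detect structures that are not there. I cannot just subtract the extra calls, since some are real.

My advantage is that I know the true transcripts, so I will work as follows.

1. I will make a second GTF containing every transcript present in either mix. One that occurs in only one mix must stay, or I will lose real switches.
2. At each depth, I will run rMATS with both GTFs on identical alignments and with identical cutoffs.
3. I will match events by coordinates, since IDs need not agree between runs.
4. For about 20 significant calls unique to the full GTF, I will inspect split reads at every defining junction. A cassette exon needs both inclusion junctions and the skipping junction. I will pool the mixes for this.
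5. Most importantly, I will score every significant event against the known contents, accepting it only if each of its two paths fits at least one transcript present.
6. I will plot accepted and rejected calls separately against depth.

If the extra calls are rare or well supported, rMATS with the full GTF can stay. If many fail, I will repeat the series with EventPointer BAM, which holds steady and makes fewer false calls under surplus annotation, allowing about 30 times the runtime. It loses that edge with an exact annotation.

Our biological samples may be affected to a different degree, so they will get their own two-annotation comparison. The depth I recommend will be the one at which accepted events level off.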